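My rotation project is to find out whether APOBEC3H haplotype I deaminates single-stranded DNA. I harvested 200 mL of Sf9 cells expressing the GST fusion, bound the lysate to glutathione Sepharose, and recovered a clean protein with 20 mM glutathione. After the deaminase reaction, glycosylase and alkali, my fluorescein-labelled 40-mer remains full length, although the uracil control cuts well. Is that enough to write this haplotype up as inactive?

You eluted the protein, and that step can strip this fusion of all measurable activity, so your blank cannot show that the haplotype is inactive. Bind fresh lysate, wash the Sepharose, and use the beads themselves as your enzyme right away, since cold storage also costs activity. Add 2 µL of your 1 µM 40-mer to 18 µL of 50% slurry in reaction buffer, agitate for two hours at 37°C, and process the supernatant as before. A glycosylase-dependent product that is missing with E56A catalytic mutant beads demonstrates deamination.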